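At a high dose, the channel blocker TPPO raises the sodium signal of cultured stomach cells by itself, possibly by acting on channels other than its target, TRPM5. Added to caffeine, it enlarges the response that it was meant to shrink, and TRPM5 wrongly appears uninvolved.

In sea urchin embryos, a little Smad6 selectively inhibits BMP signalling. Slightly more also suppresses responses to a second signal, Nodal, probably because their machinery is related, and BMP seems to govern more tissue than it does. Each inhibitor's name conceals part of what it changes. Consider the following case.

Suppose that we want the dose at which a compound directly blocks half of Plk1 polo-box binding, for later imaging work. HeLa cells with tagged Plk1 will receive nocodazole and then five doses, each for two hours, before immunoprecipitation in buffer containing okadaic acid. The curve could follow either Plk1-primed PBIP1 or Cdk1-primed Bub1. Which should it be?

The curve will attribute every lost molecule to one action, although a blocker may also disturb a neighbouring contributor. Bub1 recovery needs both an available domain and active Cdk1, and Plk1 helps activate Cdk1. Unlike TPPO's side effect, this one would exaggerate inhibition, as suppression of Nodal does, and we would choose too low a dose. The link here is feedback from the intended target, so titration alone may not separate the effects as it does for Smad6.

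Cdk1-primed partners can lose a third to over half of their recovery without being displaced, even with nocodazole and okadaic acid. Reduced Cdk1 activity is the probable cause. Build the curve from phosphorylated PBIP1 divided by bait, relative to vehicle, and shorten treatment if that form declines in the input. Since laboratories disagree about the indirect loss, check both partners on a bait verified to bind phosphopeptide while resisting the compound. Accept the dose that halves PBIP1 on wild-type bait only if recovery on resistant bait stays near control.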